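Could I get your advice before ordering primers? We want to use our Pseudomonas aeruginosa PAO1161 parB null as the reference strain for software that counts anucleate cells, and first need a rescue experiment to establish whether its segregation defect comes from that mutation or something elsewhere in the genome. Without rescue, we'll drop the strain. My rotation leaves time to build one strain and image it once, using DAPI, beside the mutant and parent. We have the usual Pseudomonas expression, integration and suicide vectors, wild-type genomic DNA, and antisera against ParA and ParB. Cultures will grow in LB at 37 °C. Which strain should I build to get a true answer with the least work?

We get one imaging session, and a failed rescue condemns the strain, so we should ask what could leave anucleate cells in our construct even if the parB mutation is the whole cause.

The strongest candidate is the wrong amount of ParB. An expression plasmid is the quickest build, but excess ParB can itself disturb segregation and growth in Pseudomonas, while too little would rescue incompletely. Either would look like a second mutation. A single copy at an integration site narrows the range, but parB normally sits downstream of parA in an operon, so we would still be guessing at its expression. The antisera could reveal a bad guess, but we would have no time to rebuild.

Another candidate is ParA. Losing ParB can destabilize its partner, which the right dose of ParB should reverse. If the lesion also affects the shared transcript, however, a copy elsewhere might not restore the balance. Repairing the native locus removes both difficulties. It cannot separate loss of ParB from local effects of the lesion, but we only need to distinguish this mutation from the rest of the genome.

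Could repair give a false rescue? It leaves distant mutations in place, and picking up a suppressor during a short exchange is unlikely. Fast growth in LB affects the anucleate frequency, but all three strains share it, and the mutant will show the size of the defect that day. The extra cost is a counterselection and some colony screening.

Let's restore wild-type parB at its native locus in the null, using the suicide vector. Order primers to amplify parB with about 700 bp on each side, and confirm the repair and vector loss by PCR from outside those arms and sequencing. Then image it beside the mutant and parent. I'm confident this is the least work that makes either outcome interpretable.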